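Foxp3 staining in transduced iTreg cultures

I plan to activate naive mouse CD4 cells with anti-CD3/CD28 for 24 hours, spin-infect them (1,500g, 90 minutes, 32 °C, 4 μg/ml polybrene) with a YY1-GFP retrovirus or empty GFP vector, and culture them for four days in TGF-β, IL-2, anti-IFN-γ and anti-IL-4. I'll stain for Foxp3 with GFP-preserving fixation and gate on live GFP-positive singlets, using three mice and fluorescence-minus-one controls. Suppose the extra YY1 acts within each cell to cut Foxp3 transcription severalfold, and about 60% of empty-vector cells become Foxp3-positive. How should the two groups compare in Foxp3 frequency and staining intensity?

I first wonder whether the handling could hide the effect. Polybrene alters membrane charge and can stress T cells, while spinning at 32 °C briefly slows them. But these conditions are routine and shared by both groups. The antibodies, TGF-β and IL-2 also affect survival and proliferation, yet 60% induction in controls tells me that the whole sequence, including the day of activation without TGF-β, leaves ample room for a decrease.

Next I consider timing. Retroviral YY1 needs roughly a day to accumulate, so some Foxp3 could be made first. To mask repression, that protein would have to persist for about three more days. Turnover and dilution through division should remove most of it.

Fixation can also quench or release GFP and limit antibody access to the nucleus. Here, though, GFP is preserved, and the control signal shows that Foxp3 is accessible. The YY1 vector may give dimmer GFP, but gating still selects transduced cells, and untransduced neighbours cannot rescue repression acting within each cell.

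I therefore expect the YY1 group to have clearly fewer Foxp3-positive cells than the control's 60%, and lower Foxp3 intensity across the GFP-positive gate. Roughly 20–40% positive is plausible, although the figure depends on where the positive peak sits relative to the threshold and need not fall in proportion to transcription. The remaining positive cells should also be dimmer, though less strikingly, because that gate excludes the most repressed cells. I would run it as planned.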